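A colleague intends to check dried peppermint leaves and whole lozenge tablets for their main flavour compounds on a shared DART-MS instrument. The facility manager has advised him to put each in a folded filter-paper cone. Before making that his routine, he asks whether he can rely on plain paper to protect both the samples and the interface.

Yes, he can. The cone prevents visible heat damage to leaves and tablets and visible contamination of the instrument, whereas bare leaves suffer in the heat and shed, and bare tablets can crack. Sample ions remain detectable, although most lose signal-to-noise, by as much as about two-thirds. He should adopt the advice: fold the disc in half twice, load the tip, clamp it shut and centre the tip on the gas axis, then run for 30 seconds at 350 °C for leaves or 300 °C for tablets.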